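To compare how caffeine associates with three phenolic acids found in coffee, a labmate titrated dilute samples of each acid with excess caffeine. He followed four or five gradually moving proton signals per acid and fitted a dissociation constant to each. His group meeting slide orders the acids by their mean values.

Averaging is the natural first move, but small or nearly linear shifts can give wild constants that reverse the order. He should treat the separate fits as diagnostics, then fit each acid's curves together with one Kd, which favors larger shifts, and show the individual spread. If large, saturating shifts disagree, he should report them separately. Acids giving only straight lines cannot be ranked. He should claim only orderings that survive removing each proton in turn, and confirm important ones by another technique, since pooling may not suit this system.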